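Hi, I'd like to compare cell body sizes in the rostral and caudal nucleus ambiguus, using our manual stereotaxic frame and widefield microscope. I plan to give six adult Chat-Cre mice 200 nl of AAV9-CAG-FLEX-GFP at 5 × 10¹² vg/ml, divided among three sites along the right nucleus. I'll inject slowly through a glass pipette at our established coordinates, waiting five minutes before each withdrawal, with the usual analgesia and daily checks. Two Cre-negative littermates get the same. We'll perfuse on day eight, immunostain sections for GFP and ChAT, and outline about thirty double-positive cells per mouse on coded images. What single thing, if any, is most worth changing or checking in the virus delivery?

The most conspicuous feature is the eight-day survival, since AAV experiments commonly allow about three weeks. That convention serves experiments needing near-maximal expression, filled distant axons or enough opsin to drive firing. Here only cell bodies need to be recognisable. AAV9 with CAG generally gives detectable somatic expression within a week, Cre is already present in adult cholinergic neurons, and immunostaining amplifies the signal. A longer wait would add brightness that the measurement is unlikely to need.

The dose works out to 1 × 10⁹ genomes per mouse, in about 67 nl per site. That is an ordinary amount, and the short survival leaves little time for GFP overexpression to alter cell size. Slow delivery through glass, with a five-minute wait, limits tissue damage and reflux.

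Targeting deserves thought because the nucleus ambiguus is deep, narrow and long. However, the coordinates are established, three sites cover its length, and AAV9 spreads enough to forgive small errors on a manual frame. Spread might label other cholinergic neurons, particularly in the facial nucleus rostrally, but those groups can be distinguished anatomically in the ChAT-stained sections. Cre-independent expression is addressed by the two negative littermates and the requirement for double labelling.

Uneven transduction would matter greatly for counting neurons or comparing fluorescence. Outlining about thirty cells per mouse requires only a reasonable sample at each level, and there is no strong reason to expect direct injection to select different cell sizes at the two ends. The ChAT stain would also make a poorly labelled region obvious, and these large somata are readily resolved by widefield microscopy.

None of these poses an appreciable risk to the size comparison, so nothing in the virus delivery needs changing or additional checking, and the injections can go ahead as planned.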